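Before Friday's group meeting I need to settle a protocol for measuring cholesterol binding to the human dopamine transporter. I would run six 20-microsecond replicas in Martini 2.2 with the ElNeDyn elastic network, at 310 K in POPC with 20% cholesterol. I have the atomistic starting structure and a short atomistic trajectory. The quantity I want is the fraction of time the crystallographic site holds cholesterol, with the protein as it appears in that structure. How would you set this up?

A quick count would include the wrong site geometry. In this model of the transporter, the core-facing tyrosine Y274 swings into the membrane, and cholesterol binding changes considerably. Hold it inward throughout equilibration and production. First try a harmonic distance restraint between its outermost bead and a core backbone bead it faces, at about 1000 kJ/mol/nm², taking the target distance from your structure mapped to beads. Confirm that it stays inward. The direction of the occupancy shift is unsettled, so run both restrained and unrestrained replicas and report both occupancies.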